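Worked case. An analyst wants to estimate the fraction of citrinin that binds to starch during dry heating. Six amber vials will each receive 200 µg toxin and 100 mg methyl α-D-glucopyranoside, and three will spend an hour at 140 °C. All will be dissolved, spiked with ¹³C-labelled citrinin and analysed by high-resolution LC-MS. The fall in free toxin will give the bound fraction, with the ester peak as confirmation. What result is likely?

Ion suppression by so much sugar might seem to threaten the measured fall, but the co-eluting labelled standard corrects for it. The weakness is that the measurement lies two steps from the question: one material replaces another, and loss of reactant replaces formation of product. Wherever a reactant has several possible fates, subtraction adds them all together, and changing its reaction partner may change their proportions.

Here the analyst should expect a clear fall in citrinin with almost no ester. Trusting the fall would overstate binding in the vial, while trusting the missing peak would wrongly exclude binding to starch. Methyl glucoside breaks citrinin down without forming more than traces of identifiable conjugates. This is an empirical finding with no established explanation.

The sound procedure uses 100 mg soluble starch, wetted with 100 µL water, dosed with the toxin and dried overnight. Heat it uncapped, alongside starch-only and citrinin-only controls. Add 2 mL water and 100 µL heat-stable α-amylase, and hold at 95 °C for 30 minutes. Mix 200 µL cooled supernatant with 800 µL acetonitrile, centrifuge at 15,000 g for 10 minutes, and dilute to 40% acetonitrile.

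Because the intact ester gives so little signal, calculate targets as citrinin plus sugar minus water minus CO₂, giving m/z 369.154 and 531.207. Report amounts calibrated against citrinin as semiquantitative and probably low.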